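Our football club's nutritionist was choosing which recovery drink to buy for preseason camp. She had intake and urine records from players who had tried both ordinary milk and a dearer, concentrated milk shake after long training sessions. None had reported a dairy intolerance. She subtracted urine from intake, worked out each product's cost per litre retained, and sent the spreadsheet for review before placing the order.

Hold the order until stool losses are measured for both drinks. After hard exercise, concentrated milk can be malabsorbed even by players who normally tolerate it, and extra stool water can cancel or reverse a urine saving. Her spreadsheet prices that lost water as retained.

Repeat the sessions, weighing stools, and calculate each player's retained water as water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Recalculate costs using fractions from 0.75 to 0.90. If the better buy changes across that range, the choice remains unresolved.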